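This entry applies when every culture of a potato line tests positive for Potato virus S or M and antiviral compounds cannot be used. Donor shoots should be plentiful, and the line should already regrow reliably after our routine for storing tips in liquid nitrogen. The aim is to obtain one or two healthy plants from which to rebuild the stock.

1. Condition 1 mm apical tips in 0.3 M sucrose for 24 hours and 0.7 M for 16 hours to build dehydration tolerance.
2. **Find the PVS2 time that leaves only 3–5% regrowth after freezing.** Try 120, 135 and 150 minutes at 22°C. Storage timings probably protect infected cells too, while brief or moderately extended exposures cost shoots without clearing virus. Score organized shoots, since many living tips never form one.
3. Treat well over 180 tips at that time, because only around one in 60 may yield a clean plant.
4. Freeze them on foil in liquid nitrogen for an hour, as PVS2 alone leaves the infection in place.
5. Thaw in 1.2 M sucrose prewarmed to 40°C, leave for 20 minutes at room temperature, and hold overnight on 0.6 M sucrose so that cells rehydrate gradually. Move to recovery medium, keeping the first week dark.
6. Run RT-qPCR on all regenerants at three months, and on negatives after three further months in the greenhouse. These settings rest on little evidence, so only testing confirms them for your line.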